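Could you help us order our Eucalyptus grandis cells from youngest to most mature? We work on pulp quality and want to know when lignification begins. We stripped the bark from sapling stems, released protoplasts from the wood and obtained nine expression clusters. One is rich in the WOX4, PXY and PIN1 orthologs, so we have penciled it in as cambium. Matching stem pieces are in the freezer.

Protoplasts from stripped stems include few cambial initials, so the highest cambial marker expression may belong to another cell type. In poplar, differentiating rays express those genes, and starting from them turns their lineage backward. Staining near the cambium would not settle it, because rays run there too.

Use your frozen pieces to fix the endpoints. Laser-capture and sequence three replicates each of fibers from cross sections, pitted vessels from tangential sections, and rays from the middle of tangential sections. Name a cluster only when transcriptome-wide correlation and shared upregulated genes (adjusted P below 0.05, at least twofold) favor the same reference.

Then follow endpoint genes back toward separate ray and fusiform origins, where meristem gene sets should peak. Time lignification within each lineage, since rays also express monolignol genes moderately.

Findings differ among labs, and eucalyptus may not behave like poplar. Check whether your penciled cluster matches rays and expresses photosynthesis genes before relabeling it, and treat the inferred origins as provisional.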